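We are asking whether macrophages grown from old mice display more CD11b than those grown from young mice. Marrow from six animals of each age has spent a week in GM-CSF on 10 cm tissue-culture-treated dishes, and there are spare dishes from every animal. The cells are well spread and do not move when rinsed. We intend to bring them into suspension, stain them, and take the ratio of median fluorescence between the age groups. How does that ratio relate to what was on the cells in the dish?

The cytometer sees only the antibody binding sites that survive harvesting. Let N be the sites per attached cell, f the fraction that survives, and k the fluorescence per site. Above background, the intensity is I = k × f × N. With common staining and settings,

I(old) / I(young) = [N(old) / N(young)] × [f(old) / f(young)].

The measured ratio equals the biological one only if the two fractions match. Identical handling cannot ensure this, because the groups may differ in their susceptibility. The safer course is to keep both fractions near one.

Incubating in Accutase at 37°C until the cells release works against that aim. It removes part of the CD11b signal, probably through proteolysis, and can still leave about half the cells attached. Since digestion increases with warmth and time, limit both and finish mechanically.

1. Wash the dish with PBS lacking calcium and magnesium.
2. Cover it with 4 mL of room-temperature Accutase for ten minutes on the bench. Stop on time, however many cells remain.
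3. Transfer the released cells to cold medium containing 10% serum.
4. Scrape the others gently into cold PBS, rinse, and combine everything, so that the most adherent cells are represented.
5. Pellet at 300 × g for ten minutes, wash, and add antibodies and a viability dye.

Support for these conditions rests on few replicates, so estimate f with your own antibody. Give spare dishes of both ages 15 minutes in EDTA on ice, then scrape. Within matched live gates, k and N should cancel, leaving

f ≈ I(Accutase) / I(EDTA).

If this is below one by more than replicate scatter for any marker, shorten the digestion or switch to EDTA.

The cancellation assumes that both harvests recover the same populations. EDTA leaves only about 70% of cells alive, and even room-temperature Accutase can alter F4/80 and subset frequencies, so compare viability and composition before interpreting the age ratio.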